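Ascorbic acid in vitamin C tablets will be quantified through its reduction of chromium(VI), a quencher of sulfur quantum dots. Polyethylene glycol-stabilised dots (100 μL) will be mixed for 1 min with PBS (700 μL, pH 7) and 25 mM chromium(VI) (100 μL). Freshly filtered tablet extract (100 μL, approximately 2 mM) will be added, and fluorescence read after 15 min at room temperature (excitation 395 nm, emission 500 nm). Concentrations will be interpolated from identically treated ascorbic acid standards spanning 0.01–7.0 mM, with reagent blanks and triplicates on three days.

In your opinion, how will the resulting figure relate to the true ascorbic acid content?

An ascorbic acid molecule first becomes vulnerable when the tablet dissolves and it meets oxygen and trace metals. Over hours, especially at neutral pH, it could become dehydroascorbic acid and escape measurement. A fresh extract at about 2 mM is usually mildly acidic, though, and losses during a few minutes of filtering and transfer should be small.

It then enters pH 7 buffer at about 0.2 mM, surrounded by 2.5 mM chromium(VI). Reduction is slower here than in acid, taking minutes to tens of minutes, so the molecule may still be unreacted when you read the sample. However, three ascorbates reduce two chromiums, so your extract can consume only about 5% of the oxidant, and the top standard about 19%. With chromium in excess throughout, sample and neighbouring standards react to the same extent in 15 minutes, and the calibration absorbs both incomplete reaction and any shared loss to air. Because chromate absorbs the excitation light strongly at this concentration, even that small consumption should measurably brighten a dim signal.

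The molecule also arrives with excipients, but ordinary binders are largely filtered out, and sugars barely reduce chromate at neutral pH in this time. They would need to rival ascorbate's reducing activity to matter.

I would expect your figure to agree with the true content within ordinary assay error, with no substantial bias in either direction. The extract lies well within your standards, so interpolate on the curve as observed, which may not be linear, and apply your extraction volume and dilution factor.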